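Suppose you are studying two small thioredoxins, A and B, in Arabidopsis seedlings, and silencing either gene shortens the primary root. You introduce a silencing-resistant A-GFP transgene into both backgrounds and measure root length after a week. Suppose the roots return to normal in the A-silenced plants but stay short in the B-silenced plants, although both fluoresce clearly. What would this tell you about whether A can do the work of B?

The usual reading is that A-GFP works, since it rescues the loss of A, and so B must have a function that A lacks. The flaw is that the construct was validated for one job and then trusted for another.

Consider how each result arises.

1. A root recovers when the introduced protein, in the form and amount supplied, is sufficient for the missing job.
2. Recovery in A-silenced plants therefore shows that A-GFP, at that dose, is sufficient for A's job.
3. B's job may make different demands, so step 2 does not establish that the fusion represents native A there.
4. Short roots in B-silenced plants thus fit two explanations. Either A cannot substitute, or A can and this construct cannot.
5. To separate them, you need adequately expressed A without the tag.

The second possibility is real in cultured mammalian cells, where a fluorescent fusion of a small actin-binding protein can rescue its own knockdown yet miss a substitution that the untagged protein makes. Whether activity, access to partners or abundance is responsible is unsettled. For plant thioredoxins, this is a risk to test.

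Express silencing-resistant, untagged A beside A-GFP in B-silenced plants. Grow them with control plants, unrescued plants and plants rescued with resistant B. Confirm that untagged A rescues A-silenced plants. Compare both forms on an immunoblot with an antibody against A, since fluorescence says nothing about the untagged protein.

If only untagged A restores growth, conclude that A can substitute at the expressed dose, which need not hold at native levels. If it is also more abundant, match doses before blaming GFP. If untagged A fails despite adequate expression and self-rescue, while B succeeds, report a B-specific function in root growth. Until you have those plants, conclude only that A-GFP did not replace B.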